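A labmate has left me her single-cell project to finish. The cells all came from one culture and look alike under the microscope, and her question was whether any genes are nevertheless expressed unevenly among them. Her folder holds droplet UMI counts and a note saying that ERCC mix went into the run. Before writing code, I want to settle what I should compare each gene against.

What would identical droplets look like? Their endogenous counts would be very nearly Poisson, once I allowed for each droplet's total. Their ERCC counts might be considerably noisier, so an overdispersed curve through those could make this culture seem falsely uniform. I can't fit the culture's genes either, because even cell lines vary biologically.

That means the spike-ins go before I total anything. With n cells, endogenous totals N_i and gene counts k_i, I need just M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), all unlogged. Counting noise makes V equal M on average, so V/M is my score. Repeatedly drawing counts from Poisson(N_i × M) will show how high it gets by chance and let me limit the false discovery rate.

Can I trust this on our instrument? Other labs haven't uniformly found the same, so I'll look for scarce transcripts centring on a ratio of one and ask for a run of well-mixed RNA. Even then, high scorers remain candidates, since that run says nothing about lysis differences.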